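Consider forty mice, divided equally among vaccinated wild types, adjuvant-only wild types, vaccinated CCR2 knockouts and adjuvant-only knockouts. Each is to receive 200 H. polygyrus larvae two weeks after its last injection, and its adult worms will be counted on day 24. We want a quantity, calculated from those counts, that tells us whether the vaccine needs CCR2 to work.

Start with how a count arises. Larvae enter the gut wall, develop, and break out around days 7–9. A mouse supplies a day-24 count only if it survives that injury. Each observed mean is therefore a mean among survivors, and a group of n mice with survival probability s yields about n × s observations.

Call the four means A, B, C and D, in the order given. The additive interaction is

I = (C − D) − (A − B).

Unvaccinated knockouts can die with intestinal haemorrhage at emergence, whereas vaccinated knockouts can live and eliminate their worms. As s approaches zero in the fourth group, D first rests on a few possibly atypical mice and then becomes undefined, taking I with it. Substituting zero would count death as cure.

We therefore need a contrast without D:

Δ = C − A.

Report Δ with a confidence interval, using B to establish that the challenge succeeded. Knockout protection becomes 1 − C/B, explicitly labelled as having a wild-type denominator. Estimate I only when all groups remain largely complete.

The design follows from this.

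1. Since s is poorly known and may depend on colony, microbiota and dose, gauge it in a few unvaccinated knockouts first.
2. Since survival is itself an outcome, tabulate it beside burdens, showing D as unavailable if necessary. Fix humane endpoints, track weight, pallor, posture and faecal blood across days 6–10, and necropsy casualties.
3. If the pilot reveals deaths, sample knockout controls and matched mice on days 5–6. Expulsion comes later, so these samples describe only establishment and recruitment. Reducing everyone's dose might preserve D, but requires another pilot.
4. Since Δ is informative only if the deficit and clearance are real, measure intestinal monocytes and search the wall for live worms.

If A and C are near zero while B is high, CCR2 is dispensable for clearance. Other macrophages may still be required, and low s indicates a distinct role for CCR2 in surviving infection.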